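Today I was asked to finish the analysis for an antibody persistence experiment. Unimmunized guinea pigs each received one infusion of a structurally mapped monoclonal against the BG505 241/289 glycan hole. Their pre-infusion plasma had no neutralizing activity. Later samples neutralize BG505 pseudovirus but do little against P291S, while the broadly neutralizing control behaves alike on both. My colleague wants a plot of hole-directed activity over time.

My first question is whether anything else in this plasma could explain the P291S drop. After immunization with Env, something could. An animal may make C3/V4 antibodies, which that mutation also blocks, and I would have to sort them out with individual 241, 289 and 465 knock-ins and a set of C3/V4 mutants.

These animals never saw Env, though. They began with no activity and received a single antibody whose footprint is known. They have no source of a C3/V4 response, so the straightforward reading holds, and more mapping would only use up plasma.

I'll calculate 100 × P291S ID50 / parent ID50 for each bleed and check that it falls below 50%, as expected for this antibody. Where the mutant titer is under the detection limit, I'll record a bound, bearing in mind that very weak late samples may give no useful ratio. Then I'll plot parent ID50 against days since infusion for each animal and label it as hole-directed neutralization, just as requested.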